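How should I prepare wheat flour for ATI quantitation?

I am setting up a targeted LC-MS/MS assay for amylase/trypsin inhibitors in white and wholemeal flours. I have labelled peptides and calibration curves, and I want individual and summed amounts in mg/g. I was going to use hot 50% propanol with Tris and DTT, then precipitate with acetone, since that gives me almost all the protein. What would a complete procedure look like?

Change the extraction to 50 mM ammonium bicarbonate at pH 7.8. Give 50 mg flour two 30-minute rounds at room temperature, using 0.5 mL each time.

Although gentler, this will probably give you more ATI. These salt-soluble proteins are such a small share of the total that you can recover almost all the protein and still lose a good part of them. With your proposed route, expect low readings particularly for 0.19, 0.53 and WASI, the amylase/subtilisin inhibitor. You might hope for better recovery of CM2, CM16 and CM17, but they tend to come out about the same. Your labelled peptides will handle ion suppression, but they cannot account for protein that was never dissolved, precipitated or digested.

After extracting, continue like this.

1. Pool both supernatants and take them to dryness under vacuum.
2. Take up the material in a 1:1 mixture of Tris buffer (pH 8.5) and 1-propanol, and spike in your labelled peptides.
3. Reduce, alkylate, dry again and leave with trypsin overnight.
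4. Inspect each peptide's specificity yourself, as wheat databases are redundant. The 0.19 and 0.53 sequences are about 94% identical. Absolute calibration lets you calculate 0.19 as shared-peptide moles minus 0.53-specific moles, whereas relative work needs specific peptides for both.
5. Multiply nanomoles in the entire extract by the mass in kDa and divide by milligrams of flour to get mg/g. Add these up, and also report ATI per total protein if your flours differ in protein content.

Findings from different labs are mixed, so try replicates of a few flours both ways, watching 0.19 and 0.53 especially. Testing the acetone supernatant and re-extracting the residue helps trace losses. Include durum to catch misidentification, since it has little or no 0.19, CM1 or CM17. Don't assume that bicarbonate recovers everything, or that it also wins for baked goods or barley.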